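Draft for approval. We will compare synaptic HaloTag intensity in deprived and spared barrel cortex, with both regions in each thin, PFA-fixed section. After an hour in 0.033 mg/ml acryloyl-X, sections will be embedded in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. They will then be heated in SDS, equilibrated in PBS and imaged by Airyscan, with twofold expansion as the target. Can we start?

Comments. Variation in dye delivery between mice is the obvious objection, but each section carries its own control. Less obvious is that the protocol solubilizes the class of molecule on which the readout depends. Whatever isn't fastened down during such a step can be rinsed out, together with anything attached to it.

In this case, SDS may extract tagged protein and its dye. Intensities would fall by an unknown amount, and if the weakest synapses vanished, weakening could be mistaken for elimination.

With this gel, softening is unnecessary at twofold, and pure water takes intact sections only about that far. Results elsewhere are mixed, with cracking under a different recipe, so please revise as follows and take one section through first.

1. Keep the anchoring and monomer concentrations as drafted.
2. Shake for 30 minutes on ice in the monomers in PBS, with 2 mg/ml each of APS and TEMED and 20 µg/ml 4-hydroxy-TEMPO. Polymerize for an hour at 37°C.
3. Delete the hot SDS and the PBS equilibration. Trim, then wash three times for an hour each in pure water.
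4. Compare the section with its pre-expansion image. Proceed with the rest if it is uncracked, has doubled evenly, and retains its background-subtracted fluorescence summed over matched regions.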